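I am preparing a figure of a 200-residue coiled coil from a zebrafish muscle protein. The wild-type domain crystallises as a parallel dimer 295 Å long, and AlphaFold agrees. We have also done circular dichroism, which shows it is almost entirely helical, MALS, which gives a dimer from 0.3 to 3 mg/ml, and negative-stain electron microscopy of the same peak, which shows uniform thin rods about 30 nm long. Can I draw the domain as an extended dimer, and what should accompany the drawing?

The 30 nm rods in your micrographs answer the question. A continuous helix covers about 1.5 Å per residue, so 200 residues should reach 300 Å, and that is what you see in particles that have never been in a lattice.

Doubt arises when a crystal, a prediction and a mass are the only evidence. The first two can favour the same wrong helix packing, and a pair of hairpins weighs as much as a pair of straight chains. Solution X-ray scattering is then needed to supply the dimensions. Here, hairpins would have appeared as stubby particles around 15 nm long, so you can proceed without that extra experiment.

Draw the extended dimer from the crystal coordinates and add a scale bar. Beside it, place a representative micrograph, a histogram of particle lengths and the MALS trace with the expected dimer mass marked. Put the AlphaFold overlay in the supplement. In the legend, attribute the stoichiometry to MALS, the overall length to microscopy, and the parallel orientation and side-chain contacts to the crystal.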